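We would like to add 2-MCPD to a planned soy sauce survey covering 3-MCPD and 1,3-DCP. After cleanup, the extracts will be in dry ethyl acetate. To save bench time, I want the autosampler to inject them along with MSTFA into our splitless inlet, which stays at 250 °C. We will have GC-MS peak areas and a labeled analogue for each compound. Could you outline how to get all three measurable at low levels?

Make inlet temperature your first experiment. For 1,3-DCP and 3-MCPD in ethyl acetate, an MSTFA sandwich gives a stronger response at about 100 °C than at the standard 200–250 °C. The optimum for 2-MCPD isn't established, and results for the other two vary between labs, so test all three together on your GC.

Prepare a mixed standard in ethyl acetate. Have the syringe take 1 µL of MSTFA, then 0.2 µL of air, then 1 µL of the mixture. With the split closed for 60 seconds, collect triplicates at 100 °C, 150 °C and 250 °C. Stop at 100 °C on the cool side, because the two known compounds lose both response and precision below it.

Alongside this, combine 20 µL of the mixture with 20 µL of MSTFA. Seal the vial, leave it unpierced, and heat it for 60 minutes at 70 °C. Inject 2 µL of this reference by itself at each setting.

Work from uncorrected peak areas. Your labeled analogues would make an inefficient injection look just as good as an efficient one. Dividing a compound's sandwich area by its best reference area gives its apparent yield, which combines reaction and transfer. For 1,3-DCP and 3-MCPD, expect less than half even with the cool inlet. In the survey itself, add all three analogues to the sauce before extraction so that proportional losses cancel.

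Let the compound with the weakest signal decide, and look for its highest repeatable area. If the sandwich alone gets better as you cool, run the survey at its best temperature. If the reference gets better as well, take the cooler setting and look into the liner and the volume you inject. If nothing beats 250 °C, run the survey at 250 °C.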